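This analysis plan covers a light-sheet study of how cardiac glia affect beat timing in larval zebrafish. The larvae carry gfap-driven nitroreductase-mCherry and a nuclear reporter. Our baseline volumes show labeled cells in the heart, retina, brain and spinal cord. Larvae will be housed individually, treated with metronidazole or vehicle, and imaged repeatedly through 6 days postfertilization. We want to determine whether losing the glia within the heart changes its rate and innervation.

Delivery. Metronidazole will be injected into the caudal vein, which drains to the heart. This route can deplete cardiac cells without detectably depleting retinal cells carrying the same transgene. A bath would also expose central glia, and no later analysis could separate their contribution to heart rate.

Justification. Injected concentration × injected volume / body volume suggests roughly a hundredfold dilution, but this average can understate exposure in an organ that receives the bolus before it disperses. Likewise, the drug can enter nervous tissue without reaching a lethal level there. First-pass exposure is a plausible but unmeasured explanation.

Treatment. We will pilot several doses, given once or daily during days 3 to 5, bearing in mind that cardiac glia appear around day 4. We will adopt the lowest exposure that depletes the heart. Controls will receive matched vehicle injections.

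Measurement. On day 6, we will count labeled nuclei and measure background-subtracted mCherry in heart and retina under fixed light-sheet settings. Loss in each organ will be 1 − treated mean / vehicle mean. If both signals fall, we will lower the dose.

Group size. We will begin with about eight larvae per group for the cardiac effect. Retinal sparing needs more, estimated as 16 × (standard deviation / smallest important difference)² per group. We will claim sparing only if the retinal confidence interval excludes a loss defined beforehand as unacceptable.

Confirmation. Separate larvae will undergo laser ablation of the cardiac glia, with their own sham controls. Matching changes in heart rate and axon count would argue against drug toxicity or brain damage.

Limits. Support for this route comes from one driver in young larvae, and partial retinal loss remains possible. We will therefore also inspect the brain, spinal cord and gut in our volumes.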